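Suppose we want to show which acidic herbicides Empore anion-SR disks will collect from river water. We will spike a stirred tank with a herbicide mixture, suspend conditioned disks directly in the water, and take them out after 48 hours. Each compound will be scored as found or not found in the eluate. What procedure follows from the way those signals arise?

A signal requires two things: enough herbicide must reach the disk, and the disk must then get through drying and elution.

Early in an exposure, the collected mass is approximately M = Rs × C × t, where Rs is the sampling rate, C the water concentration and t the time. With t small, a high Rs helps detection, which favours a bare disk. Uptake flattens as equilibrium approaches, but that matters for calculating average concentrations, and here M only has to exceed the detection limit.

The second requirement puts a ceiling on t. Anecdotally, bare disks in a tank of river water can begin weakening after a week or so, which complicates processing. That is one reason longer exposures call for a 0.2 µm polyethersulphone cover.

Here t is two days, well short of that point, so both requirements are served by the plan as written. Expose the disks bare, retrieve them at 48 hours, and dry and elute them alongside an unexposed blank. Score a herbicide as collected when it matches its standard and clearly exceeds the blank.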